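A biochemist weighing out arginine-rich calf thymus histone would naturally take it for histone H3, as tradition says. But core histones purify together, and the powder can be mostly H4 and H2 variants. The balance weighs them all, so the H3 dose is overstated. A measurement can be perfectly accurate and still carry the wrong name.

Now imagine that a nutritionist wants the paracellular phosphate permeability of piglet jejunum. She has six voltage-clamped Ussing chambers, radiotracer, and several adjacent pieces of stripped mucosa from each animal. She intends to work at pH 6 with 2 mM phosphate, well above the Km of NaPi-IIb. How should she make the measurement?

Whatever she counts in the far bath will bear no record of its route. When contributions merge like that, assigning the lot to one inflates it, most severely when it is the minor one. Absorptive flux is her powder, diffusion between cells is her H3, and any carrier traffic corresponds to the other histones. She could make the junctions seem leakier than they are.

Unlike the biochemist, she cannot buy the pure component, but she can exploit the symmetry of diffusion. Mouse jejunum shows why she should. Its flux is symmetric at 70 mM but favours absorption at 2 mM, where even a thinly expressed, saturated carrier can matter. Piglets need their own test. At zero voltage, she should run 2 mM against phosphate-free buffer in opposite directions in adjacent pieces, with tracer on the phosphate side. Matching fluxes support a paracellular route. If absorption wins, she should divide the reverse flux by concentration.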